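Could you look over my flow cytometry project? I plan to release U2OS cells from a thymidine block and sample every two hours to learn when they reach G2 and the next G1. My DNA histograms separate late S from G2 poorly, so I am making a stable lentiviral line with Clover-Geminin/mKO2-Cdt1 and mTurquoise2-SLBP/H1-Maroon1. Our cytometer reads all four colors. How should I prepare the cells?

Build the line with three colors. Stably expressed H1-Maroon1 can hold back U2OS proliferation, which could skew your release curve, and Geminin, Cdt1 and SLBP already separate the stages you need. Verify the EcoRI sites, cut out the fusion, religate and sequence before packaging.

At the founding sort, leave behind Geminin-low events with the strongest Cdt1 and SLBP. They pass for G1 but are often quiescent or senescent and may never advance after release.

Support for the growth defect is thin, so count your finished line alongside parental cells before synchronizing.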